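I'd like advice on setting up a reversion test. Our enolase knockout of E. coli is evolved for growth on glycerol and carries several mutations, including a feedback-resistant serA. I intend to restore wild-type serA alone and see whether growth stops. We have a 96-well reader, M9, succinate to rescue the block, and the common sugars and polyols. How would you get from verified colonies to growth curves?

The step I'd think hardest about is bulking up the cells, because you must multiply a strain that you've deliberately weakened. Whenever conditions reward recovery, the occasional cell that recovers leaves more than its share of descendants. That is probably why yeast put through a damaging chromosome-shuffling treatment can yield mostly colonies that were never shuffled.

Your revertant will retain every other adaptation, and lots of different serA changes can abolish feedback again. If you made the natural choice of glycerol plus succinate, those mutants would probably accumulate before the assay, then grow in it and persuade you that the allele doesn't matter.

So leave glycerol out of the precultures, and out of your plates too. Use M9 with 40 mM succinate and xylose, which feeds the same side of the block by another route. I'd guess 5 to 10 mM. Why it helps isn't established, but in the one background where it's known, you get over five days without escape. Grow about eight colonies separately, with the parent in the same medium. Wash three times in carbon-free M9, inoculate 20 mM glycerol at OD600 0.01, and add supplemented wells for viability. Plot each culture for at least five days, and resequence all of serA in any revertant that takes off.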